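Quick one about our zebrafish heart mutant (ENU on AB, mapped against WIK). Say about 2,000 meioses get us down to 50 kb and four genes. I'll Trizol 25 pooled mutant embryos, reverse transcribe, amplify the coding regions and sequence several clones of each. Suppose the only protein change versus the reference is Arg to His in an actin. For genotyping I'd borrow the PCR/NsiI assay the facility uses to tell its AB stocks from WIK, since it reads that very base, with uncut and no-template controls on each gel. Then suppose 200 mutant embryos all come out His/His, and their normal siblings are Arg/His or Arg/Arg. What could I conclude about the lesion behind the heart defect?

What stands out is that the facility already uses that very base to tell AB from WIK. A fresh ENU mutation wouldn't be in their ordinary stocks, so this is an existing strain polymorphism. Your mutant chromosome came from AB, which makes His the AB allele, and the facility's healthy AB fish presumably carry two copies with perfectly good hearts.

The genotyping would look just as you describe whichever nearby lesion was responsible. Mutants inherit both copies of the region from the mutagenized AB chromosome, while normal siblings have at least one from WIK. Across only 50 kb, you'd expect few or no recombinants in 200 embryos. Your gel controls help show that the assay works, but can't tell you where the allele came from.

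So you could conclude that the defect is tightly linked to this marker, but you wouldn't have identified the lesion. I'd run the assay on unmutagenized AB adults, ideally including the founder's stock, to confirm that His/His fish are normal. Then sequence the whole interval from mutant genomic DNA and compare it with that parental background, since the reference can't tell you which changes are new.

All four genes remain candidates. Look for regulatory and splice changes, and compare transcript levels, because nonsense-mediated decay or mis-splicing can hide a lesion from a few cDNA clones. Once you have a change unique to the mutant chromosome, test it by rescue or an independent allele.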